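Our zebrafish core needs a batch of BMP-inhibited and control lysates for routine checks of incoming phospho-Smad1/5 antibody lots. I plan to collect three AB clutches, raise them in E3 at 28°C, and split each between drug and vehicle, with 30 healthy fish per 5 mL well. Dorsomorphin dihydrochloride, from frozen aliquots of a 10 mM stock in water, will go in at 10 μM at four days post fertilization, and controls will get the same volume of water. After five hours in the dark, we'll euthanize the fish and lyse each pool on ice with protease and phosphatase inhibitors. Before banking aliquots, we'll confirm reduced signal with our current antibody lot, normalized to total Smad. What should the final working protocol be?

I need a clear, repeatable drop in phospho-Smad1/5, which is a modest thing to ask of dorsomorphin. Its effects on AMPK and VEGF signaling would matter if I were interpreting a phenotype, but they don't undermine a comparison of antibody lots on identical lysates. By four days the body axis is long established, and five hours leaves little time for tissue composition to diverge. It should still be ample for existing phospho-Smad to turn over once the receptors are inhibited.

Delivery is less certain. The larvae will have hatched, so there is no chorion in the way, and the dihydrochloride is water soluble, making water the right vehicle. The salt does bring acid into poorly buffered E3, which could slow uptake of a weak base. However, it adds at most 20 μM, and ammonia from thirty larvae should partly offset that, so I doubt it justifies changing the medium. Each well holds 50 nmol of drug against a tiny volume of tissue, making serious depletion unlikely too.

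The remaining risk is that inhibition is only partial and the contrast too faint to be useful. I expect some residual band, though I can't predict how much. My confirmation blot tests exactly this before anything is banked, with total Smad distinguishing lost phosphorylation from lost protein. Splitting each clutch keeps family differences out of the comparison, and cold lysis with inhibitors should preserve the control signal.

I'll run the protocol as written. At four days, each of the three clutches will be split into wells of 30 larvae in 5 mL of E3, receiving 5 μL of either 10 mM stock or water. After five hours in the dark at 28°C, we'll euthanize, lyse on ice with both inhibitors, and bank the pairs that show reduced normalized signal with our current lot.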